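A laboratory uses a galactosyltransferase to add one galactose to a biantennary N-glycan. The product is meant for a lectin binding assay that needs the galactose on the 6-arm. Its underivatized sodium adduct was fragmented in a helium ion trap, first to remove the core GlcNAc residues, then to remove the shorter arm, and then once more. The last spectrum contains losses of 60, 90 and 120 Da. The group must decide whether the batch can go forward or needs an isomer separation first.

The decision depends on the arm assignment, which follows from how the spectrum arose.

1. Cross-ring cleavage happens mainly at the reducing sugar. Removing the core as described should give a C ion with the branching mannose in that position. Once the shorter arm is gone, the three losses report the longer arm's linkage.

2. If that linkage is 1→3, the 90 Da loss is at least five times each of the other two.

3. If it is 1→6, the pattern depends on the last cleavage. The 60, 90 and 120 Da losses are about 5 : 3.5±1 : 1±0.5 when the core leaves last, but about 4 : 6±1 : 1±0.5 when the 3-arm leaves last.

4. Define R as the intensity of the 90 Da loss divided by that of the 60 Da loss. Here the arm left last, so the desired product should give R near 6/4 = 1.5. Its tallest loss will be 90 Da even if it is pure.

5. Subtracting the ordinary 1→6 pattern would mislead. Scaled to the 60 Da loss, that pattern is 4:2.8:0.8. It leaves 3.2 of the original 11 units at 90 Da, suggesting a nonexistent 1→3 component with about 30% of the signal and prompting a needless purification.

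6. Instead, return to the intact glycan and remove the shorter arm first and the core last. A longer 6-arm should move R from about 1.5 to about 0.7.

If that shift appears, the main product suits the assay. Fivefold dominance of the 90 Da loss means that the wrong arm was extended. A 90 Da loss above the range for its route, but short of fivefold dominance, suggests a mixture worth separating.

These empirical ratios have a narrow basis, so verify them with a known glycan on your trap. They cannot exclude a minor isomer, and an assay sensitive to one needs an independent purity check.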